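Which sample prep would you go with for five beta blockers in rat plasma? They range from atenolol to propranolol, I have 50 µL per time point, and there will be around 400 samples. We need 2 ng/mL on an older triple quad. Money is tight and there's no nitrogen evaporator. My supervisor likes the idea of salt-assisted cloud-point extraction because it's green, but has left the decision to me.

I'd use acetonitrile protein precipitation and inject the supernatant directly onto a HILIC column, which is cheap per sample and needs no evaporation. Cloud-point extraction recovers polar atenolol poorly, and the surfactant suppresses ionization and fouls the source.

Add 150 µL of acetonitrile containing 0.1% formic acid and internal standards to 50 µL of plasma. Vortex, centrifuge for 10 minutes and inject 5 to 10 µL. Start with a gradient from 90 to 60% acetonitrile with 10 mM ammonium formate at pH 3. If you can afford only two labeled standards, choose atenolol and propranolol.

Your limit corresponds to just 2.5 to 5 pg on column, so first test six plasma lots spiked at 2 ng/mL. Look for accuracy and precision within 20%, and monitor m/z 184 to 184 for coeluting phospholipids. If suppression limits sensitivity, add a phospholipid removal plate.

If you only have C18, dilute the supernatant fivefold with aqueous mobile phase and try 50 µL, watching atenolol's peak shape. If you need a more concentrated extract, try salting out with 100 µL of acetonitrile and 50 µL of 5 M ammonium acetate made alkaline with ammonia, checking atenolol recovery.

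As for being green, you can tell your supervisor that precipitating all 400 samples takes only 60 mL of acetonitrile.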